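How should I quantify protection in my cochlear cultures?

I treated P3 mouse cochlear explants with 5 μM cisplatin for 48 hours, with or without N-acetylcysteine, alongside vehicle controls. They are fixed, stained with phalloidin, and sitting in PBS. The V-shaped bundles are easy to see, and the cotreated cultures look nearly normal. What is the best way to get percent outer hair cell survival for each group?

Most people count bundles and divide by the control count, but that overestimates survival after cisplatin. The drug can decapitate a hair cell, leaving its bundle and cuticular plate with no body underneath. Expect this in somewhat under a tenth of cells, enough to undermine a claim of full protection.

Add a myosin VIIa antibody stain, and count a bundle as a survivor only if it has its own cell body.

1. Choose matched 220 μm segments, 20% of the way from each end, and analyze the two regions separately.
2. Collect confocal stacks from the bundles through the bodies. Read single planes, because projections can place a remnant over a neighboring cell.
3. Tally complete cells, orphaned bundles, and bodies lacking bundles. Report the last separately, as they may be alive.
4. Calculate 100 × mean treated complete cells / mean control complete cells.

The evidence for how often decapitation occurs is thin, so check the orphaned fraction in each of your groups instead of subtracting a fixed amount. With comparable gentamicin exposure, it is rare enough that bundles alone can suffice.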